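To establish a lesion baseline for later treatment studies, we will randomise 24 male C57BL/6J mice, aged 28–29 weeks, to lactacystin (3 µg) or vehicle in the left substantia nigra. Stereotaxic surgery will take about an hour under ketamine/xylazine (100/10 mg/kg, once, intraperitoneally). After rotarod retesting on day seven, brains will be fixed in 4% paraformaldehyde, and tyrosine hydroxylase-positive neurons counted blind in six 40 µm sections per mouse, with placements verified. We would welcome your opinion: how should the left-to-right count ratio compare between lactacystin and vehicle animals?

Lactacystin converts to a reactive lactone that covalently inhibits the proteasome. Injected into the substantia nigra, it impairs protein clearance and causes dopaminergic neurons to degenerate over the following days. A dose of 3 µg is within the usual range for a mouse lesion, and seven days is long enough to see cell loss. The uninjected right side provides an internal reference for staining and differences between animals.

One question is whether ketamine, as an NMDA receptor antagonist, could protect the neurons enough to conceal the lesion. For that, a brief blockade would have to prevent an injury that lasts much longer and is not primarily excitotoxic. Ketamine's half-life in mice is roughly tens of minutes, so a single dose is largely gone within hours, whereas proteasome activity recovers only gradually and degeneration continues for days. Any protection should be small beside the lesion, and will be part of the same baseline in later studies using this anaesthetic. There is no reason to change it.

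The left-to-right ratio should therefore be clearly lower with lactacystin. Vehicle animals should be close to 1, perhaps slightly below because of needle damage. As a rough estimate, lactacystin animals might average 0.5–0.7, with the exact value depending on placement and spread, and the greatest loss in sections nearest the injection. Rotarod performance will probably decline too, although it is a noisier measure of a partial unilateral lesion.

Twelve mice per group, with blind counting and verified placements, should readily resolve a difference of that size. Match the six sections by rostrocaudal level, calculate one ratio per mouse from the summed counts, and report the group difference with its confidence interval as loss of tyrosine hydroxylase-positive neurons. The mean and spread in the lactacystin group will give you what you need to size the treatment studies.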